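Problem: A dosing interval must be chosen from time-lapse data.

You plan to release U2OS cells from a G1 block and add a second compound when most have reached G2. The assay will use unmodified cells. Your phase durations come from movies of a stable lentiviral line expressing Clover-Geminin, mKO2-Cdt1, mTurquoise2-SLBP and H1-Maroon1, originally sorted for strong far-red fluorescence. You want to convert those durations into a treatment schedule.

The timing line was selected for strong H1-Maroon1, which can slow U2OS cycling when stably expressed. A schedule based on it could deliver the compound after unmodified cells have left G2. Support for this effect is limited, so compare both lines' doubling times. If the reporter line lags, rebuild it with H1-Maroon1 deleted before packaging, because the other three reporters suffice for interphase. When sorting, omit Geminin-low cells with peak Cdt1 and SLBP, as many are not cycling. Remeasure the durations, then confirm the interval by DNA content in released parental cells.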